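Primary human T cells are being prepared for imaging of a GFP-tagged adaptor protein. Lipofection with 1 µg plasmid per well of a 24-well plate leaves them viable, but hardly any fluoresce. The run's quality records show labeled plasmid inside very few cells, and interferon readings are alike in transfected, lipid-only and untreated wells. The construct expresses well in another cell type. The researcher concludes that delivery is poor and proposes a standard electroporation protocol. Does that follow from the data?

A cell scores positive only if it both takes up plasmid and expresses it above the detection threshold. The choice of remedy follows from separating those two events.

1. Let U be the fraction of viable cells containing plasmid, and E the fraction of those that express it detectably. The positive fraction is P = U × E.

2. Consider how each term depends on DNA dose. More DNA generally helps U until delivery saturates. In cells that react strongly to foreign DNA, it may also lower E by inducing antiviral defenses.

3. If U is already near its ceiling while E falls with dose, reducing DNA raises P. This is the likely, though unproven, explanation for the behavior of lines such as PC-3. There, one titrates from 1 down to 0.05 µg per well at fixed lipid volume, without carrier DNA.

4. That argument requires ample uptake and a response provoked by the plasmid. Here, few cells contain plasmid, and interferon is no higher than with lipid alone. Neither condition holds. T cells do express antiviral genes constitutively, but that alone gives no reason to expect a benefit from less DNA.

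5. Since E cannot exceed 1, P cannot exceed U. Even perfect expression in every cell that received plasmid would leave very few positives. The term to improve is U, so the researcher's reading is right.

6. Go ahead with electroporation, using the supplier's recommended DNA amount, buffer and program for the cells' activation state. Include a pulse-only control to measure damage and set the fluorescence gate, and a known GFP plasmid to confirm delivery.

7. At 24 and 48 hours, measure P and the viable count N. Choose the condition with the largest N × P and adequate brightness for imaging, because a high percentage is of little use if few cells survive.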